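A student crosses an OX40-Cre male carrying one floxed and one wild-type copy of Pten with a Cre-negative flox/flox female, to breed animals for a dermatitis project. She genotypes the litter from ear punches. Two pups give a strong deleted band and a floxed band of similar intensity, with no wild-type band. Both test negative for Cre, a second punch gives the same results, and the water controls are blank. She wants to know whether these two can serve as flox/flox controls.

**Question 1. When can a strong deleted band from an ear punch mislead you in this line?**

It can mislead when the mouse carries Cre. The OX40 knock-in recombines extensively in healthy epidermis and hair follicles, so keratinocytes can supply a deleted band while dermis and cartilage supply an intact one. Such a mouse need not have inherited a deletion, and you would check sorted B cells before discarding it.

**Question 2. Could that explain these two pups?**

It could not, because neither has Cre to act in its skin. The ordinary reading is correct: they inherited a deleted allele. This driver often recombines in the male germline, and a sperm can carry the deleted allele without carrying Cre. The intact floxed copy came from the mother.

**Question 3. What should the student do?**

She should record both pups as flox/deleted and exclude them from the control group, since they lack one working copy throughout the body. No cell sorting is needed. In future crosses, she should pass a single Cre copy through the mother and keep testing for the deleted band.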